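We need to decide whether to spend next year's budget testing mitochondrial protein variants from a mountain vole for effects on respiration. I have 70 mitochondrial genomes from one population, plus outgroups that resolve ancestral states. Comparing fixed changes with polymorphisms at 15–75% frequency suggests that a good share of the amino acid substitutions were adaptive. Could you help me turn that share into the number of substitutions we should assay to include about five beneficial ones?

First recompute that share using every unfixed variant at or above 15%. Mitochondrial sweeps can fix linked, slightly harmful changes, and your cutoff removes their signal. You could be budgeting for adaptations that never happened.

1. For each window, calculate a = kA − kS × R, where R = PA/(PS + 1). Here k counts substitutions and P polymorphisms, either non-synonymous (A) or synonymous (S).
2. Form rare, middle and high classes, divided at 15% and 75%. In each, let W average i × (variants found in i voles), counting zeros.
3. Bootstrap whole genomes for D1 = R(rare) − R(middle), D2 = WA(middle) − WA(high) and D3 = 2WA(high) − WA(middle) − WS(high) × R(all).
4. Budget from the wider window if D1 is clearly positive, cautiously if D3 is also large. Keep your original if D1 is around zero, D2 negative and D3 positive, indicating clonal interference. Trust neither if D2 is strongly negative and D3 non-positive, since background selection can make both far too low.
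5. Plan roughly 5 × kA/a randomly chosen assays. If a is below five, reconsider the project.

The window rules have only simulation support, so cost both scenarios.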